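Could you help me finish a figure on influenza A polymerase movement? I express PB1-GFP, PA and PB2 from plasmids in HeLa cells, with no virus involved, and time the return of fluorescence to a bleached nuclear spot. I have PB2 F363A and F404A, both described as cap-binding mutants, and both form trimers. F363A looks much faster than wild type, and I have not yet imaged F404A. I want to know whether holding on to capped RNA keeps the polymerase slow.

Most people would quantify F363A and credit its speed to lost cap binding. However, F363A also loses most of its RNA polymerase II (Pol II) association despite assembling normally, so even a roughly fourfold speedup cannot settle your question.

First, purify each trimer through tagged PB1. Blot for PA, PB2 and endogenous serine-5-phosphorylated Pol II, and compare Pol II per recovered complex across replicates. Expect F404A to retain Pol II binding and normal mobility, but recheck both in HeLa cells.

Second, measure cap binding directly and test cap-dependent transcription against wild type. Labs disagree on whether F404A is defective, so its normal mobility means little until you have done this. If it remains active, consider H357A/E361A, whose Pol II binding and mobility still need testing.

Third, image the validated mutant beside wild type, with PB1-GFP plus PA as the fast reference. Compare half-recovery times in about 30 cells over three transfections.

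If a verified binding-dead mutant stays slow, cap binding is probably not a major brake on the overall pool.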